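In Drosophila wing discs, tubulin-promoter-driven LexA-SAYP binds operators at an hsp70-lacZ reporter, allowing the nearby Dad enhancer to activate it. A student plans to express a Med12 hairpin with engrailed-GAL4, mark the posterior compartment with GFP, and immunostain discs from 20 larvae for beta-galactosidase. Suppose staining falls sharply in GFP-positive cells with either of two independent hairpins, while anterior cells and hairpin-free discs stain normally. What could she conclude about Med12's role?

She could conclude that Med12 is needed for full activation of this reporter by the Dad enhancer and tethered SAYP in wing disc cells.

Two independent hairpins are very unlikely to share an off-target gene, so the effect can be assigned to Med12. The anterior cells went through fixation, staining and imaging alongside the posterior cells, which excludes variation in handling. The hairpin-free discs show that neither GAL4, GFP nor a natural difference between compartments explains the loss. A sharp fall that follows the GFP boundary across discs from 20 larvae is ample evidence.

Since Med12 belongs to Mediator, one might wonder whether the knockdown simply stops cells making LexA-SAYP. That would require a large drop in output from the tubulin promoter. Depleting an essential core subunit could impair transcription that broadly, but Med12 sits in the detachable kinase module, which acts selectively, particularly on genes responding to developmental signals. Disc cells lacking it continue to grow and express housekeeping genes. Loss of the tubulin-driven activator is therefore an unlikely explanation for a sharp fall in staining.

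The experiment establishes a functional requirement, leaving open whether Med12 touches SAYP directly or works through Cdk8 kinase activity. She can report Med12 as a positive factor in SAYP-dependent, enhancer-driven transcription of the reporter.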